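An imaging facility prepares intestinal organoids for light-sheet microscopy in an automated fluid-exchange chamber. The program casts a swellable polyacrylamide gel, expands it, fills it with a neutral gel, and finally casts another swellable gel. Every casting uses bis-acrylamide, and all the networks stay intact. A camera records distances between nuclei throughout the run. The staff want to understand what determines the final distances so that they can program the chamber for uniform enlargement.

Each final distance equals the original distance times the expansion retained at the last casting times the subsequent swelling. That swelling requires chains to rearrange. Bis has two vinyl groups, and whenever only one reacts, the other remains attached and available. Later chains can incorporate it, creating ties between networks that should impede rearrangement. Flushing cannot remove attached groups, so they must be consumed before monomer returns. Between castings, therefore, apply 0.2% APS and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C, then wash thoroughly. The gain is uncertain, so measure it against untreated organoids.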